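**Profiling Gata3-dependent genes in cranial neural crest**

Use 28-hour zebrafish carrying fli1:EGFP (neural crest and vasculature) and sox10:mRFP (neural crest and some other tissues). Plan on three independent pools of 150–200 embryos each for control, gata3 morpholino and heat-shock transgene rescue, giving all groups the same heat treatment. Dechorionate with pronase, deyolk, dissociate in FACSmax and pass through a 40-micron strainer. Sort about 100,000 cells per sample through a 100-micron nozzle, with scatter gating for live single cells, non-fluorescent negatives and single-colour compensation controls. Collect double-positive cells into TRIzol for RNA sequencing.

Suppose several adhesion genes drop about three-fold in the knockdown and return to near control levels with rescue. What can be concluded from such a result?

Let's start with whether the sort gives us enough of the right cells. We need about 500–700 double-positive cells per embryo, from a cranial crest population of roughly a few thousand. That requires decent recovery but is plausible. At roughly 1–5 pg of RNA per cell, we get 100–500 ng, enough for a suitable library kit. Requiring both colours removes most vessels and other sox10 tissues, and singlet gating limits false double positives. A 100-micron nozzle delivers perhaps 0.1–0.3 ml with those cells, so we need about 1 ml or more of TRIzol, or the LS formulation.

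Could handling create the difference? Dissociation and sorting take perhaps an hour or two, while stress transcripts can rise within tens of minutes. But every group gets the same heat and handling, so those responses are largely shared. Morpholino toxicity is specific to injection, yet the rescued embryos also carry the morpholino. A three-fold off-target effect should persist in them, and ours reverses.

We might also be sorting a different mixture of crest cells after knockdown. To get a three-fold drop that way, we would have to lose about two-thirds of the cells expressing these genes, in proportion to the rest, and then restore them with the transgene. If the heat pulse comes only hours before collection, that allows time for transcription to recover but little for cell replacement. A large shift should also show in regional crest markers in the same data. Altered expression is the likelier explanation.

We can conclude that these adhesion genes depend on Gata3 for normal expression in the sorted cranial crest at 28 hours, with rescue providing good evidence of specificity. We have not shown direct binding by Gata3 or an actual change in adhesion. Because knockdown and rescue act throughout the embryo, the effect could also be relayed from neighbouring tissue.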